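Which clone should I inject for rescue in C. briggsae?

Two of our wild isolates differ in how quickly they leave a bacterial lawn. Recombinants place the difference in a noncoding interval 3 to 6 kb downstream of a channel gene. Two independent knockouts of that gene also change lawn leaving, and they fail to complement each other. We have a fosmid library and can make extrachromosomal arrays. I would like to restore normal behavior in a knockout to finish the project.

Most people would first pick one fosmid covering the promoter, gene and mapped interval. But your recombinants locate only DNA that differs between the isolates. Essential elements that they share could lie far away in either direction.

Start instead with overlapping fosmids, which can recombine in the array, reaching about 25 to 40 kb beyond each end of the gene. Keep the upstream side long too. If the interval sits inside a neighboring gene, include all of that gene.

Inject each clone at about 10 ng/µL with a fluorescent marker. In parallel, make lines with each fosmid alone, a compact genomic construct and the marker alone. Assay at least three independent lines per mixture, at least three times each.

If only the combination rescues, trim each end, and confirm that disrupting the channel gene in the clones abolishes rescue. If nothing works, go wider or add complex genomic carrier DNA before doubting the gene.

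These distances rest on one C. elegans locus, so let your trimming establish what C. briggsae needs.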